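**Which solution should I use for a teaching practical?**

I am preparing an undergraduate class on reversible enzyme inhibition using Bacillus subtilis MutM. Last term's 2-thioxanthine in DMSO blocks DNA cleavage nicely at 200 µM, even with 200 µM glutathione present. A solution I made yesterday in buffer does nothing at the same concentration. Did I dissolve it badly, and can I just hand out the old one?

This pattern can arise when 2-thioxanthine stored in DMSO forms a disulfide, which attacks the zinc finger of Fpg enzymes such as MutM. Your new solution may be fine, since pure thione should be inactive here. One equivalent of glutathione can protect too weakly to reveal oxidation.

Compare both solutions by LC-MS. Then measure zinc release rates from 5 µM MutM with 100 µM PAR indicator at 500 nm, keeping EDTA out. Repeat this and the cleavage assay with 1 mM TCEP. If the old stock ejects zinc and TCEP protects, choose another inhibitor for teaching reversibility.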